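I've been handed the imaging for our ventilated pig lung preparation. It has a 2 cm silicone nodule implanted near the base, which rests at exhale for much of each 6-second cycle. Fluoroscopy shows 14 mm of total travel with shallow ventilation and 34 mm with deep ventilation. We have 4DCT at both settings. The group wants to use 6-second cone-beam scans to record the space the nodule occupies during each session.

I should validate each setting against the 4DCT maximum intensity projection, and plan for the deep setting to lose most of its envelope. Capturing a complete cycle won't protect me. The nodule passes through inhale in so few projections that I may have only its resting position to draw around.

My amplitudes are half the travel, so A is 0.7 or 1.7 cm. With d = 2 cm, V = πd³/6 gives 4.2 cc, and V + πd²A/2 gives roughly 8.6 and 15 cc.

Shallow ventilation falls within the 10 mm amplitude range where I expect agreement. Deep ventilation is past 15 mm, where I expect a plateau near 1.2V, or 5 cc. So deeper breaths could produce a smaller outline! I mustn't read that as reduced motion, or fit a smooth correction across such a sudden drop.

I'll segment everything at −600 HU, trim artifacts under one lung window and add a 60-second scan for confirmation. These expectations come from cos⁶ phantom motion and are untested in tissue, so I'll raise the ventilation in small increments to find our own breakpoint.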